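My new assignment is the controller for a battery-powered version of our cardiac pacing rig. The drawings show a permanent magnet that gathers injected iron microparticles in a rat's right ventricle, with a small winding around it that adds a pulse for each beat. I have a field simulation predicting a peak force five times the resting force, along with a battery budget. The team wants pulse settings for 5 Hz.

My first question is what the particles feel between beats. With the winding off, the permanent magnet still pulls, which amounts to a holding current. I should expect good retention and almost no capture. The fivefold force ratio does not reassure me, because the heart seems to respond to loosened particles accelerating into its wall, and pinned ones just squeeze it harder.

I therefore need the field itself to vanish for most of the cycle. I will propose replacing the magnet with a low-coercivity core and resizing the winding. It should supply about 0.2 T and 42 T/m at the ventricle throughout injection and for 30–60 seconds more. After that I will command square pulses at twice the collection current, lasting 40 ms, with 160 ms of nothing between them.

Each edge takes roughly inductance × current change / driver voltage, so I will aim for 20 ms or less and check the gaps with a Hall probe. I must budget for washout and only seconds of pacing.

Whether a very weak bias is tolerable remains unknown. Before keeping one, I would compare it with full release by counting synchronized arterial pulses.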